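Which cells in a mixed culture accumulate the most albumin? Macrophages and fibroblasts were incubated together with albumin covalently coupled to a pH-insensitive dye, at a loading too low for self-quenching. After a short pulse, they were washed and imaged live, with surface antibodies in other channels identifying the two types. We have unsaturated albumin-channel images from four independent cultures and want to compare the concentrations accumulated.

Write a cell's mean intensity as I = b + kfC, where b is background, k is optical gain, C is concentration and f is the fraction detected. Under matched imaging, two types give (I₁ − b)/(I₂ − b) = (f₁/f₂)(C₁/C₂).

When an antibody supplies the signal, epitope accessibility can make f differ between types, so rankings need an independent antibody. Here the albumin carries its own dye, and the antibodies only identify cells. Thus f₁ = f₂, and the factor cancels. Subtract background, calculate the macrophage-to-fibroblast ratio in each culture, and summarize the four ratios as usual.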